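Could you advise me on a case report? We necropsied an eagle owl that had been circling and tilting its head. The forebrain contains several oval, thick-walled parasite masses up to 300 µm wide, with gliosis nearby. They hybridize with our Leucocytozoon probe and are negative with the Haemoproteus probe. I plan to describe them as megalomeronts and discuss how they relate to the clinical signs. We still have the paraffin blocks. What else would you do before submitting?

First test whether those walls are blood vessels. Small meronts crowded into a vessel can imitate one megalomeront, and the obstruction could matter clinically.

Immunostain serial sections for alpha-smooth muscle actin, checking that normal vessels label. On matching H&E sections, seek an inner cell lining, luminal red cells and capillary connections. Write "intravascular meront cluster" only when staining and anatomy concur, as capsules can also contain actin. Write "megalomeront" if you find one enlarged host cell with its hypertrophied nucleus. Otherwise, withhold the stage. Supporting evidence is sparse, so follow each mass through several planes.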